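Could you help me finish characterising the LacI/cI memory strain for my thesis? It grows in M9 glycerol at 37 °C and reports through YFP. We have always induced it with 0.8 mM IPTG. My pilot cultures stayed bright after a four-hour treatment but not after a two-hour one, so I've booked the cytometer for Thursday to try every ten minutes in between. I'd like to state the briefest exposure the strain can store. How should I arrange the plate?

Use Thursday's plate to change IPTG and time together. Ten-minute steps would give a precise answer for 0.8 mM, yet that answer could be several times the strain's minimum. Stronger doses probably disable LacI sooner and more fully. That explanation is unproven, but the plate will show whether they help.

1. Assign rows to 0, 0.8, 2, 4 and 8 mM, and columns to 15, 30, 60 and 240 minutes. Follow optical density to spot impaired growth.
2. Repeat the layout with a construct that has no feedback repressor. If it stays bright, leftover IPTG or YFP may be posing as memory.
3. End each treatment with two washes, then give the cells several doublings in fresh M9 glycerol.
4. Use the zero row to set your gate, and find each row's first time that meets a target fraction chosen beforehand. The response may level off well short of 100%.
5. Go higher if 8 mM still improves speed harmlessly. Then spend your fine time steps around the new boundary.

In the thesis, attach the dose, percentage on and time since washing to any minimum you state.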